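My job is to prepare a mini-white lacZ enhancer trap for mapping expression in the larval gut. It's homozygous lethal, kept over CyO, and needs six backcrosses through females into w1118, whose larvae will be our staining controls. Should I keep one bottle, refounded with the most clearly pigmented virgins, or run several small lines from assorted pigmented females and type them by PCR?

Endogenous gut galactosidase is the obvious concern, but the w1118 controls will show that background. What I keep returning to is that pigment tells me a construct is present without telling me where. Whenever a tag can sit in more than one place, choosing its strongest signal can favour an unlisted copy once the copies are free to separate.

Here the balancer would hold two insertions together, and female meiosis would release them. If the stranger is darker, my bottle could lose the intended trap, and I might assign another locus's staining pattern to our gene. I don't know that this stock has two, but jeb[k05644] does. Its orange derivative carries the allele and its red one doesn't, although both are homozygous lethal.

Small lines it is. Every generation I'll compare flies of one age and sex, and found a line from each shade, including the faintest. After the founders breed, I'll run PCR with one primer in the transposon and one in the flanking gene, alongside transposon-internal and genomic controls. Junction-positive flies could still have both insertions, so I'll continue until carriers give one shade, then genotype again before staining.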